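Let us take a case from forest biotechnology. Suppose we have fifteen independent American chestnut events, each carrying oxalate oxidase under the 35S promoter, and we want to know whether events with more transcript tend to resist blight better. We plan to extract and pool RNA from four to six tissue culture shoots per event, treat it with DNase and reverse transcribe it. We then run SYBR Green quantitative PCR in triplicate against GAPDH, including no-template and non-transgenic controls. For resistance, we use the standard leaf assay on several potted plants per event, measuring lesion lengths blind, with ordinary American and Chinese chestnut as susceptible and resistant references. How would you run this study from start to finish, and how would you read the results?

Let's start with what we are asking the measurements to assume. Relative qPCR works best on clean RNA from comparable tissues with a steady reference gene. Chestnut is rich in tannins and polysaccharides that can inhibit the enzymes, but young cultured shoots are relatively easy material, and all our events share a tissue type and medium. With a suitable extraction and a dilution series to check efficiency, those assumptions should hold.

The larger question is whether shoots in a jar tell us about leaves in a pot. The 35S promoter is active in both, although its output varies with development and occasional events become silenced. To spoil our comparison, those changes would have to reshuffle the events extensively. Differences from insertion site and copy number often span tenfold or more, and they travel with each clone. A shift shared by all events leaves the ranking intact, while roughly twofold individual shifts mostly swap neighbours. We can therefore expect high and low expressers to remain broadly distinct.

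So we run it as planned. We harvest shoots at the same stage after subculture, pool them, extract with a CTAB-based method and treat with DNase. Alongside our controls, we confirm that reactions without reverse transcriptase are negative, melt curves show one product and GAPDH is steady. We calculate efficiency-corrected expression relative to one low-expressing event. We then inoculate similarly aged leaves with both references in every batch, confirm that American lesions exceed Chinese ones, and average by plant and then by event. Finally, we plot lesion length against log expression and calculate a rank correlation across the fifteen events. We expect more transcript to go with shorter lesions, perhaps levelling off once the enzyme handles most of the oxalate. That would support the proposed relationship, and events matching Chinese chestnut would go forward to stem inoculations. A high expresser with long lesions would merit retesting with RNA from its potted leaves.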